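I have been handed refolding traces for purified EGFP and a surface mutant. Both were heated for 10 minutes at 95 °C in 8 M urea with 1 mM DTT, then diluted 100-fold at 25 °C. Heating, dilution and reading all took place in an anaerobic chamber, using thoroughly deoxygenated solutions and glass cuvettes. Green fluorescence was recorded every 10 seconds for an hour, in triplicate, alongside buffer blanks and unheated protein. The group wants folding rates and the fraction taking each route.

First I need to settle whether anything besides folding could make these samples brighter. In aerated buffer, something could. A GFP preparation can apparently carry misfolded, immature molecules that refold and then finish their chromophores, typically supplying 10–20% of recovery at around 0.02 min⁻¹. In that setting I would fit an extra phase and compare it with each variant's reoxidation rate after dithionite treatment.

These samples, though, had no oxygen from heating through to the last reading. Maturation requires molecular oxygen, so any immature molecules stayed dark. Chromophores that were already mature survived unfolding and needed only a refolded barrel to shine again. I can read the recovery as folding, and a dithionite experiment would add nothing to this job.

I will do the ordinary analysis.

1. I will subtract the blanks and correct for bleaching by dividing each trace by its unheated control, normalized to that control's first reading.

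2. I will fit F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], counting time from dilution. Reasonable starting guesses are 1.5 and 0.15 min⁻¹. At those rates, the sampling catches the fast rise, and an hour covers about thirteen half-times of the slow one.

3. I will inspect the residuals and confirm that two terms describe the data better than one. If a systematic misfit remains, I will look into drift, aggregation or trapped intermediates.

4. I will calculate the fast fraction as A1/(A1 + A2) and the slow fraction as A2/(A1 + A2). These are conventionally assigned to molecules with correct and incorrect proline isomers, although the traces alone do not prove that.

5. I will divide each plateau by the signal from an equal concentration of unheated protein to get the yield.

The group will get both rates, both fractions and the yield for each protein, with the spread across replicates.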